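After a night in bafilomycin, a protein bound for the cell's digestive compartments, the lysosomes, can turn up in the Golgi, its sorting station. The drug was supposed to preserve it at its destination. But the pump that it blocks serves both compartments, and the protein probably stalls before departure.

Lake scientists have their own version. They add a chemical called BES to shut down methane-producing microbes, yet in oxygen-rich water it can increase methane production, possibly by affecting photosynthetic bacteria. The chemistry is unrelated, but in each case a tool known for one action has two, and both shape the result.

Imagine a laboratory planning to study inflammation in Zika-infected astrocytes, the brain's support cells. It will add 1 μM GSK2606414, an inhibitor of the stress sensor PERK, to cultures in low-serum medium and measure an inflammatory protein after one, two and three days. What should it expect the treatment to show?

Once more, the gap between treated and untreated samples is to bear a single name. Where processes are connected, that gap can hold changes in several. PERK is the intended target, like the lysosome, and a companion sensor, IRE1α, could be the bystander, like the Golgi. If both promote inflammation and both are dampened, PERK will get too much credit. If they pull against each other, its role could be hidden.

There are grounds for suspicion. In the lung cell line A549, infected with Zika, the drug partly reduces IRE1α's activating phosphate marks at 48 and 72 hours, though not at 24. The evidence is limited, the cause is unknown, and varying the dose doesn't separate the effects.

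Astrocytes need their own check. The laboratory should blot phosphorylated and total IRE1α together with PERK on all three days, since downstream signals such as ATF4 and spliced XBP1 can dwindle while the sensors keep their marks. If both sensors change, it should report both and retest by depleting PERK.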